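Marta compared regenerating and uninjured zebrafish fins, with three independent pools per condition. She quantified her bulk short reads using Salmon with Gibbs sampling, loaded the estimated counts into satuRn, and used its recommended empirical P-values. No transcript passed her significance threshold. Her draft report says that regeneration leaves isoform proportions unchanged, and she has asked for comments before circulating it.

The conclusion does not follow. With three to five replicates, satuRn often returns little or nothing even when real switches exist. Marta should reanalyze with diffSplice in edgeR 4.6 or later, which has far more power here while keeping false discoveries in check.

She should read the output with catchSalmon and form `catch$counts / catch$annotation$Overdispersion`. This removes the excess variance from reads compatible with multiple transcripts. Next come a DGEList with gene identifiers, filterByExpr, normLibSizes and glmQLFit. She can then run diffSplice on the regeneration coefficient and list transcripts with topSplice's t-tests.

Her original input was right for satuRn, and she should not rerun it on the new matrix, because that tends to put more false hits among its best ranks. Division helps edgeR, limma and gene-level DEXSeq, while doing little for DRIMSeq.

Labs disagree on how widely this holds. Marta should confirm that division raises the prior degrees of freedom and that her P-values are evenly spread apart from a spike near zero.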